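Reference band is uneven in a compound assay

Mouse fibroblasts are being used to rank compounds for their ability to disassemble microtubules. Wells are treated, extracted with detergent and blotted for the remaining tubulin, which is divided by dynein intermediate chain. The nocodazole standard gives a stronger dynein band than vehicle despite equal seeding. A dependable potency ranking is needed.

Stop dividing by dynein, because a rising denominator exaggerates tubulin loss. Extracted wells keep their nuclei, and nocodazole apparently drives dynein, dynactin, BICD2 and LIS1 onto the nuclear envelope. That gain can outweigh their release from microtubules, making all four unsafe references.

Load equal cell equivalents, check them with a total-protein stain, and recalculate tubulin relative to vehicle. The extraction behaviour is documented in just one human line, so test the explanation in your fibroblasts by staining dynein in intact and extracted wells, with and without nocodazole. Look for a drug-induced nuclear ring.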